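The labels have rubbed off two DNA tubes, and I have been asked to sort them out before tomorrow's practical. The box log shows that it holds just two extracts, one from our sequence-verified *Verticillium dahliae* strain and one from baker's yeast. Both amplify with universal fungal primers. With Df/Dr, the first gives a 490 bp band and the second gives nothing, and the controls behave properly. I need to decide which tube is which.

If this were an unnamed culture from a wilted plant, I would hold off, because *Gibellulopsis nigrescens* and some other *Verticillium* species can give the same band. I would then need to place its ITS sequence among reliable references. Here, though, the only candidates are an already verified strain and baker's yeast, so none of those fungi is in the running. Both extracts contain amplifiable DNA, and the band separates them. I will label the first *V. dahliae* and the second yeast, without sending either for sequencing.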